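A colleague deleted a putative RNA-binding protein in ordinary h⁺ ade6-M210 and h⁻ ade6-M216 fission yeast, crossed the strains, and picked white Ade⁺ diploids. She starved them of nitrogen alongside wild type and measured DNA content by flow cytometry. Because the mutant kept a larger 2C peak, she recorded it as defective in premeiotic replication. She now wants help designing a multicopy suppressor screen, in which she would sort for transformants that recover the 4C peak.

Confirm the block before screening for its suppressors. Diploids made this way include cells expressing only one mating type, probably because mat1 still switches. These should stay at 2C regardless of her deletion, while mated or clumped cells swell the higher peaks. Her sort could therefore enrich for mating.

She should rebuild the deletion in prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch. Link natMX to one mat1 allele and hphMX to the other, and give the deletion a third marker. Mate on malt extract agar, streak the next day onto yeast extract agar with nourseothricin and hygromycin, and use fresh colonies.

She can then repeat the starvation beside matching wild type, mei3Δ for 2C arrest, and mei4Δ for replication without spores. Fluorescent reporters driven by the map3 and mam1 promoters should come on together, confirming that cells express both mating types. She should also gate out clumps and inspect the cells, since 4C alone does not establish meiosis. If the block persists, the screen is worth designing in this background.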